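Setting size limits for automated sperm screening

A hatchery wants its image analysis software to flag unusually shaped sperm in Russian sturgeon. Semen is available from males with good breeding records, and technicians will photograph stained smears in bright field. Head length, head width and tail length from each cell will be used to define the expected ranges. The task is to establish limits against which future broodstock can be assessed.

Size limits inherit any distortion in the slides used to set them, so the most consequential decision is the stain. Diff-Quik, familiar from mammalian and trout work, swells Russian sturgeon sperm heads even after fixation. Its usual schedule also fails to show the tail. Prolonged staining worsens the swelling while revealing tails only faintly, and very brief staining spares heads but leaves tails almost invisible. Plain eosin likewise gives either swollen heads or poor outlines.

Standardizing such a procedure does not remove its bias. The limits would describe enlarged heads, and a normal, undistorted cell could be flagged as too small. Spermac shows both structures at dimensions near those seen by electron microscopy, and is used as follows.

1. Prepare a smear and place it in the kit's fixative for 5 minutes.
2. Air-dry the slide for 15 minutes at 37 °C.
3. Stain for 1 minute in solution A and wash in tap water. Repeat with B and then C.
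4. Air-dry again and photograph at 1000×.
5. Examine the first few slides before preparing the remainder. Heads should be about 8 µm long and around 1.5 µm wide, with tails slightly above 50 µm. Rounded or much broader heads point to swelling, while much shorter tails point to unstained ends. If retiming merely exchanges one defect for the other, change the stain.
6. Measure about 30 cells per male, assigning the acrosome to the head and the midpiece to the tail.
7. Keep a separate record of cells displaying the filament of a reacted acrosome.

Provisional limits can then be drawn from these distributions and applied to slides prepared in the same way. The stain recommendation rests on limited, partly visual evidence. A laboratory using another fixation or species should first verify head size against unstained cells or electron microscopy values.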